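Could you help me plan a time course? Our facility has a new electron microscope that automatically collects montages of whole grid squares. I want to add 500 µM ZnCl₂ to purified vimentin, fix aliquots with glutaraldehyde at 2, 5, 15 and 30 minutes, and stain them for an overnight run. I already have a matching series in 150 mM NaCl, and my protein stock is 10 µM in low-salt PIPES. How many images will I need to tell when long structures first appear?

Move the zinc series to a light microscope. Zinc can produce long, thick bundles while fixed, stained grids show just a few irregular scraps. The bundles probably fail to stick or get washed away, although this is unproven. Larger montages could simply make you conclude that long structures never appear.

1. Start the reaction on a slide by mixing 5 µL of stock with 5 µL of 1 mM ZnCl₂. Cover it and prevent drying. Do not transfer or rinse it.
2. Photograph wide fields by differential interference contrast at your chosen times. Expect fibres by about 15 minutes at room temperature.
3. Run 2.5 mM final zinc as a positive control, alongside zinc alone and protein alone.
4. Repeat with FITC-labelled vimentin mixed 1:4 with unlabelled, using confocal fluorescence to verify that the fibres are protein.
5. Pellet a parallel reaction at 100,000 × g for 30 minutes and check both fractions on a gel.

Keep your NaCl series on grids. The slides time the appearance of visible bundles, so they cannot tell you when single filaments first form.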